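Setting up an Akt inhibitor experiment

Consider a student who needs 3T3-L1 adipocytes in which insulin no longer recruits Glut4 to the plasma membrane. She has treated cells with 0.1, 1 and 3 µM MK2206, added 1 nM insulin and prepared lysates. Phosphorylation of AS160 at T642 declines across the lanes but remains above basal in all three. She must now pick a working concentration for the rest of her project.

Titrate against Glut4 translocation itself, and verify the chosen dose with a drug-resistant Akt. MK2206 can eliminate the trafficking response while leaving substantial T642 phosphorylation. The student's bands therefore need not represent any surviving function, and insisting on an empty lane would reject effective doses.

Express HA-Glut4-GFP near endogenous levels. Serum-starve for two hours, apply vehicle or half-log steps of 0.01 to 10 µM MK2206 for 60 minutes, and incubate for 30 minutes with or without 1 nM insulin. Stain HA without permeabilizing. Measure background-corrected HA/GFP in about 50 cells per condition, in at least three experiments, and calculate:

Remaining fraction = (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone).

Adopt the lowest dose meeting a preset limit, such as 0.10. About 1 µM is usually enough. Cells that also express resistant Akt2-W80A near endogenous levels should respond normally at that dose, showing that Akt inhibition caused the block. Its resistance is established only up to 1 µM.

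Findings elsewhere are mixed, so compare blots with translocation in your own line.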